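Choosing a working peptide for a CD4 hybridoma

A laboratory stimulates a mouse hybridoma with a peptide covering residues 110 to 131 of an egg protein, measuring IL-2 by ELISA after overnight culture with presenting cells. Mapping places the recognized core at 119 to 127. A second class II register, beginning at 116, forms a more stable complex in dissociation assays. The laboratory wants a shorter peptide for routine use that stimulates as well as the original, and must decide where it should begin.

The appropriate first choice is 115 to 131. Core positions are numbered P1 to P9, and the preceding residues are counted backward from P-1. Beginning at 117, or P-2, looks attractive because it preserves the conserved backbone hydrogen bonds while deleting the second register's first anchor. However, native residues at P-3 and P-4 can contribute severalfold to potency, and losing them can also lower the plateau, which extra peptide cannot restore. Glycines replace them only partly, because side chains matter as well as length.

The procedure has five steps.

1. For a P1 at residue n, begin at n − 4 and retain all four native flanking residues.
2. Locate the competing P1. If it precedes the start, it is already removed, and its other anchors do not justify further cutting. If it lies in the flank, as 116 does, retain it unless removal demonstrably helps or the experiment requires a single register.
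3. Leave the core unchanged. Stronger anchors may improve binding yet sharply reduce recognition.
4. Prepare the parent and peptides beginning at 115, 116 and 117, all ending at 131 with the same terminal chemistry. Add a 115 to 131 control with glycines at 115 and 116 to distinguish length from side-chain effects.
5. Titrate all five together and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), where EC50 is the dose giving half the rise above baseline. Accept a shorter peptide only when both EC50 and maximum are preserved in repeated experiments.

Dissociation rates alone do not demonstrate competition, and measurements on trimmed peptides may understate the recognized register's stability. Suspect competition when disrupting the other register improves stimulation, as it does for some epitopes.

This starting point is a cautious default, supported mainly by one epitope on one allele, without separate tests of P-3 and P-4. The flank may stabilize MHC binding, but that explanation is unconfirmed. The titration establishes whether a particular epitope tolerates a shorter flank.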